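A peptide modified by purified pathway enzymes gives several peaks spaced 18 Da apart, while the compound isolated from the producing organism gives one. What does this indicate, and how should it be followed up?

The ladder most likely reflects variable dehydration or cyclodehydration in vitro. Peaks heavier than expected suggest missed sites, while lighter ones suggest that normally spared residues have reacted. The producer either controls these steps better, or its intermediates are degraded or lost during isolation.

First check that the species have different retention times, since exact coelution suggests water loss in the source, which gentler settings should reduce. Then run a time course and, for heavy species, add fresh enzyme and cofactors, including glutamyl-tRNA if required. Convergence on the expected mass points to limiting activity. A persistent ladder suggests dead ends or a missing partner, so vary the enzyme order and revisit the gene cluster. For a thiopeptide, ring closure may compete with dehydration, so compare adding everything at once with adding the macrocyclase with or after the dehydratase once the azoles have formed.

Use MS/MS to locate the skipped or extra sites, and thiol addition to distinguish dehydroamino acids from isobaric azolines. Keep the workup neutral, because acid reopens azolines, and confirm the mature product by coinjection with the natural compound.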